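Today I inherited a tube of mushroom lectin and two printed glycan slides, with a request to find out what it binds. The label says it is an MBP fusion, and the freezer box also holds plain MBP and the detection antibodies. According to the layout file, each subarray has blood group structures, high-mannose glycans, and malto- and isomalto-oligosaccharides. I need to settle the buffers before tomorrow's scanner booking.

Those α-glucans will attract the tag itself. I could add 10 mM maltose, but printed maltotriose and longer chains grip MBP harder and might still pass for lectin hits. I'll use maltotriose for its roughly sixfold higher affinity, at 10 mM for a 15-minute preincubation and binding, then 1 mM throughout washing.

The wash level is poorly established, so I'll check that matched plain MBP loses its spots under these conditions. I mustn't interpret dark starch spots as proof that the lectin ignores starch, since I may be inhibiting it too.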